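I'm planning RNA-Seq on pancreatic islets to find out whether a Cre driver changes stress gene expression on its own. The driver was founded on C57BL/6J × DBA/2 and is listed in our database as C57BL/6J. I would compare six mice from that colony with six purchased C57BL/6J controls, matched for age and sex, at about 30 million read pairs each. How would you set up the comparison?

A simple two-group test could blame Cre for a difference inherited from the founders. Jackson-derived K18-hACE2 mice are known to be able to carry intact Nnt, a redox gene partly deleted in C57BL/6J, and your driver's mixed origin calls for the same cheap check.

Before isolating islets, test ear DNA with a PCR that distinguishes the intact and deleted alleles, running a known control for each. Start with the parents of your driver mice. If both are deletion homozygotes, their offspring are too. If the intact allele is segregating, type every study animal.

Next, lay out genotype against source and Cre status. Should intact Nnt occur in all the driver mice and none of the purchased controls, no covariate can separate it from Cre. Matching Nnt would also leave any other founder loci unmatched.

I would therefore breed Cre-negative littermates as your controls. If Nnt varies within both groups, put it in the expression model. If it is uniform, record the genotype and compare the littermates directly.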